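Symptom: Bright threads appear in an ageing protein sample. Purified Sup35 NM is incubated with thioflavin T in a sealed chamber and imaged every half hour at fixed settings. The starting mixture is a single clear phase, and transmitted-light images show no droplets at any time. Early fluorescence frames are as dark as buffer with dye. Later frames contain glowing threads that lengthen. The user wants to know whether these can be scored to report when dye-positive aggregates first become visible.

Thioflavin T fluoresces strongly when its internal rotation is restricted. Binding to amyloid does this, and the viscous interior of a condensate probably does too. In samples containing droplets, the images can therefore be bright from the start and look no different as fibrils form. Such samples need to be timed by the half-time of their bulk fluorescence.

This sample has no droplets and starts at the level of the blank. No glowing dense phase is present to confuse the reading, so the new threads can be scored directly, in the ordinary way.

1. Confirm that illumination, exposure, gain and focal plane stayed constant, and that the brightest threads do not saturate the camera.
2. Subtract the background measured in a chamber of buffer and dye. Check that this chamber develops no bright objects of its own.
3. Choose one intensity threshold above the blank's noise and one minimum object size. Apply both to every frame.
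4. Count the objects, or sum their area, in several fields chosen without regard to their contents. Plot the result against time since mixing.
5. Record the first frame containing objects that persist and grow in later frames. Their appearance lies between that frame and the one before, so quote the half-hour interval.
6. Repeat with independent protein preparations and give the spread, since nucleation varies between runs.
7. Examine the final material by negative-stain electron microscopy if you intend to describe the threads as fibrils.

Report the result as the time at which thioflavin T-positive aggregates became visible. Smaller species may have formed earlier, below the microscope's detection limit, but the images answer the question that was asked. Nothing in this experiment needs correcting.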